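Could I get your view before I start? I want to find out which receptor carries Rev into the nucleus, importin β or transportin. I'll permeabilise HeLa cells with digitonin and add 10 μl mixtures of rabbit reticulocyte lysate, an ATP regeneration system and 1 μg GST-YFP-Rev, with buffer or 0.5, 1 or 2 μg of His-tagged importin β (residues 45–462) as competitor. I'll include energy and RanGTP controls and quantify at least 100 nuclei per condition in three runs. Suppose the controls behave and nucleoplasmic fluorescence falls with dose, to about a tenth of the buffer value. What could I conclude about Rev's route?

The interpretation depends on what the competitor occupies. Importin β residues 45–462 retain strong nucleoporin binding but lack the N-terminal segment needed for RanGTP binding, so Ran cannot release the fragment from the pore. Importin β and transportin both cross by contacting the same FG-repeat nucleoporins, which makes general pore blockade the main concern.

The amounts show how serious this is. At roughly 50 kDa, 0.5 to 2 μg of fragment is 10 to 40 pmol, or 1 to 4 μM in 10 μl. The cargo, at roughly 66 kDa, is about 1.5 μM, and each receptor supplied by the lysate is probably around micromolar or lower. As a rough estimate, 100,000 cells with 3,000 pores each and a hundred binding sites per pore offer only 0.05 pmol of sites. Even the lowest dose exceeds that by hundreds of times. Working receptors also pass through in milliseconds, whereas the fragment lingers, so it has the advantage in both amount and residence time. Low micromolar concentrations should therefore inhibit both routes strongly.

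The fragment might also bind some Rev directly, but that would not identify the receptor that normally carries it. The energy and RanGTP controls cannot separate the routes either, because both depend on the Ran cycle.

A dose-dependent fall to a tenth would thus support receptor-mediated import through nuclear pores, but it would be expected whether importin β, transportin or both carried Rev. An M9 cargo tested alongside should be blocked too. To distinguish the routes, omit the lysate and reconstitute import with each purified receptor plus Ran, NTF2 and energy. Then test their contributions in lysate using M9M peptide against transportin and the importin α IBB domain against importin β, confirming selectivity with M9 and classical NLS cargoes.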